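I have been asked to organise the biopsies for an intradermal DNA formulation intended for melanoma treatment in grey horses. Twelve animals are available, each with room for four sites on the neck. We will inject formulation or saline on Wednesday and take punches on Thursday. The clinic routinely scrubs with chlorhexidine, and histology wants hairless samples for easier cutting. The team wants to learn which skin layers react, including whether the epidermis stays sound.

The obvious move is to shave and scrub on Monday and let everything settle. But skin that looks settled by Thursday may still have focal ulcers and a lymphocyte-rich perivascular infiltrate. My saline sites would share that injury, and I could miss whatever the formulation does to the epidermis.

I will therefore clip gently before injecting and save the razor until just before the punch, leaving inflammation little time to develop. That fix has not been validated, and I do not know how much harm the scrub does alone, so I need pilot biopsies.

Every injection site gets the same handling, anaesthetic included. I also want a prepared site with no injection, an untouched site, and some horses on vehicle alone in case the response is systemic.

I will grade the epidermis and both dermal layers blind. Since H&E may miss differences, I will also average calprotectin-positive myeloid cells across five random fields per dermal layer, avoiding epithelium, and compare within each horse. Only ulceration above the prepared background belongs to the formulation. Should my controls ulcerate anyway, I cannot call a tie evidence of safety.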